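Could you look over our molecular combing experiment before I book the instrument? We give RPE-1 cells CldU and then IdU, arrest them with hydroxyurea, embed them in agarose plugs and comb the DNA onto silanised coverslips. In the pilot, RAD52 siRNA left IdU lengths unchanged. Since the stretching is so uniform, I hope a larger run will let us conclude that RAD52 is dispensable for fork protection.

Add an S1 nuclease arm before scaling up. However evenly DNA is stretched, one surviving labelled strand can preserve a tract's length after its partner has been degraded.

1. Stall both siRNA groups with and without 50 µM mirin.
2. Before embedding, permeabilise and give each condition 20 U/mL S1 or buffer for 30 minutes at 37°C.
3. Wash, comb and compare identically digested groups.

Shortening seen only after S1 removes the survivor, and prevented by mirin, points to MRE11-dependent degradation. The limited evidence comes from spreads, so check digestion on unstalled combed samples first.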